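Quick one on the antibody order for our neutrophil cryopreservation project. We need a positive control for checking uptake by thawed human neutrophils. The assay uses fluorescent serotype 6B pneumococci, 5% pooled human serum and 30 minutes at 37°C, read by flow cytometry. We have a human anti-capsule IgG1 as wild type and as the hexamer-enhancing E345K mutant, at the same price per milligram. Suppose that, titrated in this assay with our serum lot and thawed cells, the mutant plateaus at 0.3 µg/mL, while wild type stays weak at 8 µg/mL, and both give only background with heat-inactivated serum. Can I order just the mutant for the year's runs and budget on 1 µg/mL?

The quantity recorded is bacterial fluorescence associated with neutrophils, and the requirement is a reagent that reliably produces it when thawed cells are working. The titration used the intended bacteria, serum lot and cells, so no extrapolation from another system is needed.

The first link runs from antibody to opsonisation. E345K favours hexamer formation on the capsule, which improves C1q recruitment and C3 deposition, so a large advantage over wild type is mechanistically reasonable. Loss of signal with heat-inactivated serum fits this explanation and argues against simple antibody-driven clumping or nonspecific sticking. Pooled serum can contain its own anti-6B antibodies, but the weak wild-type result in the same serum shows that these are not supplying the strong signal.

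The second link runs from opsonisation to uptake. The response depends on complement, so it does not independently test Fc receptor function. That would matter for a receptor-specific claim, but the stated purpose is a positive control in a serum-containing assay. Wild type would add no such coverage, since it also gives background without active complement. Flow cytometry can count attached bacteria alongside ingested ones, but that is a property of the readout with either antibody and does not affect the purchase.

The remaining question is dose. A concentration of 1 µg/mL is about three times that needed to reach the plateau, leaving room for ordinary pipetting error and modest loss of activity. Such a small excess gives little reason to expect inhibition or depletion of complement. Saturation could be unhelpful for measuring subtle differences in antibody potency, but it suits a control, because a failed run then cannot readily be blamed on marginal dosing.

Yes, order only the E345K mutant and budget on 1 µg/mL. Confidence is high, because the titration already demonstrates the required performance under the conditions of use.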